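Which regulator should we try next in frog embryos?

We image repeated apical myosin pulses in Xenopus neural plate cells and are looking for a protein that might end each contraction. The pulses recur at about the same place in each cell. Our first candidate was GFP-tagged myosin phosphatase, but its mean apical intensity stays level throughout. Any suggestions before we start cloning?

Give phosphatase another look first. In fly follicle cells it collects at the myosin patch while the cell average stays level, because losses elsewhere offset the gain. Frogs may differ, but your movies can tell you.

Register each cell, average its myosin over time, and fix a small box within the brightest medial patch, away from junctions. Plot bleach-corrected, normalized traces for the box beside those for the full apex. If phosphatase cycles only locally and an inert fluorophore does not, suspect redistribution. Cross-correlate it with myosin in that box to get the delay.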